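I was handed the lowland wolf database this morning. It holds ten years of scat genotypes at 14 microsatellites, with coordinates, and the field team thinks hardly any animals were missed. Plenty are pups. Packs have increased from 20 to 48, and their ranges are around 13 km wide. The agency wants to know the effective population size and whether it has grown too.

I should thin close kin only within about 13 km, then check COLONY's sibship Ne against demography. I am tempted to double that distance, since fewer siblings ought to push Ne up. With coverage this complete, though, I could lose around two-fifths of the estimate, perhaps because I would be deleting breeders in adjacent packs. That behaviour is not widely established, so I need to look for it here.

I'll make two five-year blocks, set the first-degree threshold by simulation, and run full likelihood after thinning at 8, 13 and 26 km. I'll note sample sizes and run equally small random subsets to see whether numbers alone matter.

My benchmark is (kN − 1)/(k − 1 + V/k), with N territorial adults, and k and V the mean and variance of offspring gaining territories over finished lifetimes. If those records are inadequate, I'll use pack counts late in each block, so roughly 48 for the second.

Whichever distance tracks the benchmark must serve for both blocks. Otherwise I could manufacture a trend.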